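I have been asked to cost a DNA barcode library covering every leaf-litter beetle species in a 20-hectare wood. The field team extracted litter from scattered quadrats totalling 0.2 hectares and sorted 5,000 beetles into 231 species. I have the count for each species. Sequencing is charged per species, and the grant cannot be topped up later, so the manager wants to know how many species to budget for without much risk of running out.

The budget depends on the upper limit of the species total, so I need the error as much as the estimate.

Fitting a logseries will give me a total, and it is tempting to attach Fisher's classical variance for a species count. But that levels off near α ln 2, where α is the diversity parameter. At the size of the whole wood, it takes no account of our having searched only 1%. The real standard error will be about three to five times larger, even if the model holds. I must work from what we actually counted.

1. My inputs are s = 231 species, n = 5,000 beetles, sampled area a = 0.2 and total area A = 20.

2. I will check for roughly twice as many singletons as doubletons, then run a chi-squared test of fit.

3. Solving s = α ln(1 + n/α) gives α ≈ 50, so ω = aα/n ≈ 0.002. The total is S = α ln(1 + A/ω) ≈ 461.

4. With U = S − s, x = a/(a + ω) and X = A/(A + ω), I use Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Chance variation in unseen species contributes about 230, and parameter uncertainty about 290. The standard error is 23, against Fisher's 6, and S ± 1.96 standard errors runs from about 416 to 506.

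5. To check, I will repeatedly draw richness from Binomial(S, p), with p = ln(1 + a/ω)/ln(1 + A/ω), assign abundances k ≥ 1 with probability proportional to xᵏ/k, and refit. About 95% of intervals should cover S. Nonparametric estimators give lower bounds, so they cannot validate this.

If the checks pass, I will budget for about 510 species. The classical formula would have stopped me near 470. I will mark the figure as conditional on the logseries holding throughout the wood, since it ignores clumping and field validation extends only to doubling the sampled area.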